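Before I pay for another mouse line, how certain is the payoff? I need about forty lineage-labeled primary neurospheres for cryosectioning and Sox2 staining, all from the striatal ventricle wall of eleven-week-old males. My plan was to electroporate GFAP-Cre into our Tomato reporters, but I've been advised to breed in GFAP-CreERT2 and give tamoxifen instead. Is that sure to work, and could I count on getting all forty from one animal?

Tamoxifen-induced GFAP-CreERT2 gives full-sized labeled spheres from this tissue, so you can adopt it without a trial against electroporation. I can't promise forty from one mouse, because the fraction of spheres it labels is not established.

Your original plan would leave you with essentially nothing to section. In young adult male reporters, electroporating the striatal wall marks surface cells that produce a few olfactory bulb neurons in vivo but no neurospheres. In culture they form short-lived clusters of 5-10 cells at most, while unlabeled spheres appear in their usual numbers. Replacing the GFAP promoter with Nestin or CAG makes no difference, and neither does adding FGF2 or LIF.

Here is how to get your material:

1. Breed hGFAP-CreERT2 to your Rosa26-stop-Tomato animals and keep offspring that inherit both alleles.
2. At ten weeks, administer tamoxifen by gavage twice, using 9:1 corn oil:ethanol as the vehicle. Although 750 mg/kg is effective, that is an unusually high dose, so begin with the one approved for your line.
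3. Seven days later, dissociate the ventricle wall and culture the cells in 20 ng/ml EGF.
4. Supply EGF and 2% B27 every week.
5. At two weeks, tally full-sized red spheres apart from little red clusters. Only the former count toward your forty.
6. Fix the primary spheres you need, and passage the remaining culture to reveal transient colonies.

What you give up is anatomical specificity. Tamoxifen activates Cre in GFAP-positive cells across the niche, whether or not they contact the ventricle. That costs you little when the aim is to stain spheres of the GFAP lineage.

Order the line, breed enough males for several preparations, and collect full-sized red spheres from successive animals until you have forty.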